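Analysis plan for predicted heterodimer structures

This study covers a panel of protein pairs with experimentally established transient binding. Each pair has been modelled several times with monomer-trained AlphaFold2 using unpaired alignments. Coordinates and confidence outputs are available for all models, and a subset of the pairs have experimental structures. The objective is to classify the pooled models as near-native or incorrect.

Incorrect models of this kind usually have well-folded chains, often with little contact between them. Interface energy will therefore be the primary classifier. Whole-model pLDDT mainly reflects folding, while interface pLDDT performs much like pTM and rivals energy only for recognising high-accuracy models.

To relieve clashes, all models will undergo Rosetta FastRelax with unramped backbone and side-chain coordinate constraints, input side chains, -ex1, -ex2, hydrogen optimisation and His/Asn/Gln flips. InterfaceAnalyzer will supply REF15 cross-interface energy, with about −16 Rosetta units or lower provisionally indicating a near-native pose. Interface pLDDT above 84 (residues within 4 Å of the partner, zero without contacts) or pTM above 0.8 will count as support but will not be required.

Because findings vary among laboratories, we will compare energy with confidence on the solved subset, refit thresholds to maximise sensitivity plus specificity, and bootstrap by complex. We will also test energy against interface area after excluding contactless models. No conclusions will be drawn about whether proteins interact or about ranking within a pair.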